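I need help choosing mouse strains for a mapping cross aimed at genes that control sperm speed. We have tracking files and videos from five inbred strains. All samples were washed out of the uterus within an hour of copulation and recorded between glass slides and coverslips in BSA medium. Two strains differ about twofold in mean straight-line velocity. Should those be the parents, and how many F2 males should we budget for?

Averages like yours arise when software pools every track it considers motile, which can include sperm beating in place with their heads stuck to glass. In fresh mouse ejaculates, these are usually the majority, BSA notwithstanding.

If a fraction f remains anchored, mean straight-line velocity is approximately (1 − f) times the free value. Equally fast strains would therefore differ twofold if half stuck in one and three quarters in the other. Your cross could end up mapping adhesion.

Check the videos for fixed heads, but remeasure before breeding, because deleting those tracks leaves a possibly atypical minority. Dry a thin film of 0.5–1% agarose onto both glass faces, assemble with 100 µm spacers and rehydrate with medium at 37°C. This is only a candidate surface until you compare it with bare glass using a divided fresh ejaculate. Accept it when about a tenth or fewer attach and beating is preserved.

Refilm every strain at one short interval after mating, noting attachment per male. Choose parents and size the cross from the free-swimming means and variances.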